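A non-reducing immunoblot is supposed to show whether a protein is alone or bonded to partners. After oxidation, the band for the lone form can nearly vanish even though most molecules remain unpartnered. A reversible chemical change probably stops the antibody from recognising them.

Tagging surface proteins with biotin can also undercount. Mouse TMC1 labels faintly even when delivered to the cell surface, probably because its attachment points are obstructed. Both errors probably arise from unavailable sites, and repeating either measurement simply repeats the error.

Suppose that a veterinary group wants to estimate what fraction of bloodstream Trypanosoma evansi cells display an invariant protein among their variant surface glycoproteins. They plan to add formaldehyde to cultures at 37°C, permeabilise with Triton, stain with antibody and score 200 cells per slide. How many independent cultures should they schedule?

That calculation assumes that a target embedded in a cross-linked layer stays reachable. If the layer blocks the probe, every replicate reads low. The parasite's coat could hide this protein as effectively as oxidation hides a band, and uniformly dark slides would suggest both that positive cells are rare and that few replicates are needed.

In the close relative T. brucei, formaldehyde at 37°C can eliminate staining under the coat, apparently by locking it into a barrier, and Triton brings no recovery. Whether T. evansi behaves likewise needs a pilot. Split a culture and fix half as planned. Dilute the remainder in five volumes of ice-cold buffer with glucose, wash cold, then give it ten minutes in 3% paraformaldehyde at 0°C. Compare them at identical settings. If cold fixation reveals more, adopt it, and calculate replicate numbers from the variation among cold-fixed cultures.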